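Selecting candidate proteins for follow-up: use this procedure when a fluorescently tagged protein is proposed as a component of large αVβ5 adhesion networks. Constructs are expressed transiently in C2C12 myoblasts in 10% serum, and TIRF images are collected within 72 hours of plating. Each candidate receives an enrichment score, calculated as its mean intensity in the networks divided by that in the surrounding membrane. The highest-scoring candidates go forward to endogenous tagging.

1. Plate on fibrillar collagen I, since scores require networks to exist. Vitronectin takes approximately ten days to produce large ones, whereas collagen takes one to three.
2. Prepare an ice-cold 8:1:1 mixture of collagen stock, 10× DMEM and 10× reconstitution buffer at about pH 7.4. Centrifuge it cold at 9,000 g for 3 minutes.
3. Coat chilled glass sparingly to keep cells within TIRF range. Hold for 5 minutes on ice, then set for 30 minutes at 37 °C under 5% CO₂. Seed without drying and fix after 48–72 hours.
4. Build masks from interconnected integrin and stonin1 signal, excluding paxillin-positive adhesions. A clathrin mask would omit most of the network and favor coat proteins.
5. Calculate background-corrected enrichment for the whole mask, then for its clathrin-positive and clathrin-free parts. This distinguishes plaque proteins from network-wide components.
6. Before ranking candidates, compare the share of cells bearing networks on both coatings on days one, two and three, because collagen's lead has not been formally measured.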